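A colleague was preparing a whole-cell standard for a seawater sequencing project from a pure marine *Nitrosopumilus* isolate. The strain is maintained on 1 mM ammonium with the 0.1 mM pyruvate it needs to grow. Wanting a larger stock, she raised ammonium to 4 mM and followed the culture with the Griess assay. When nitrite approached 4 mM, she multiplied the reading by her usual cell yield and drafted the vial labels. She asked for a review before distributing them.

Nitrite accumulates whenever these archaea oxidize ammonia for energy, whether or not they divide. Their metabolism also produces peroxide, which consumes the pyruvate that protects them. Quadrupling ammonium with no extra pyruvate may therefore have stopped growth partway through, beneath a perfectly healthy nitrite curve. The labels could overstate the contents, making every user's extraction look inefficient.

She should hold the vials and assign their value by direct counting or qPCR.

For the next stock, she should scale pyruvate to at least half the total molar ammonium, which here is 2 mM, and screen for bacterial contamination. She should establish the cells gained per unit of nitrite early on, then continue counting to the end. If counts stall while nitrite increases, she should replenish pyruvate promptly and verify that division resumes.

That proportion is a provisional recipe from *Nitrososphaera viennensis*, and her isolate's requirement may differ. She can check by growing bottles at the old and new pyruvate levels and comparing counts at equal nitrite.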